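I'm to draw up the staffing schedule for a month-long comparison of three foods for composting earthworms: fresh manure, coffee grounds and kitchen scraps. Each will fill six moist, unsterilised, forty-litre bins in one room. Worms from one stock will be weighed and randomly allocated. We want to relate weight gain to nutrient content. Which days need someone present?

Unequal starting worms are the obvious worry, but random allocation from one stock covers that.

The long unattended stretch bothers me more, since differences can appear and subside within it. Some genes initially held back by a protein synthesis blocker later catch up, probably through stress signalling and lost feedback, and so look unaffected.

My bins might likewise heat and cool unseen, and I'd mistake heat-stressed worms for underfed ones. Black soldier fly feeds can diverge by over 20 °C yet finish alike. For worm bins that's a suspicion, which no final reading could dismiss.

I'll therefore schedule someone daily from filling, weekends included, to record every bin's core temperature and where the worms gather. Similar curves throughout would ease the concern. Otherwise I'll report weight gain as the joint result of each food and the conditions it created.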